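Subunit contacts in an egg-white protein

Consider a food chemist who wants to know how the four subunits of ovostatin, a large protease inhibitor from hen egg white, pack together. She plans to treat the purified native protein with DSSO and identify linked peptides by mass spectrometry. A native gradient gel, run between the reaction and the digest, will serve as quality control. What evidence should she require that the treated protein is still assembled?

She should require a recoverable tetramer peak in size-exclusion chromatography. Discarding a sample for half-sized gel bands is premature. Ovostatin's human relative, native alpha-2-macroglobulin, partly runs as dimers on pore-limited gels after DSSO treatment, while eluting as a tetramer. Those dimers may form during the run, or a few may already exist in solution. The behaviour is not established for ovostatin, so she should check for it.

She first prepares a control that receives solvent without DSSO. After quenching both samples with 50 mM Tris-HCl, she runs them at equal concentrations on a resin that separates the tetramer from species of half and twice its mass. This reveals whether assembled protein can be recovered, without explaining any splitting on the gel.

Breakdown of the control means that the preparation or column conditions need attention first. Loss of most of the treated tetramer alone calls for a new reaction with less DSSO. When both elute at the expected position and the yield is adequate, she collects the treated peak, omits its shoulders, and digests it even if dimers persist on the gel.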